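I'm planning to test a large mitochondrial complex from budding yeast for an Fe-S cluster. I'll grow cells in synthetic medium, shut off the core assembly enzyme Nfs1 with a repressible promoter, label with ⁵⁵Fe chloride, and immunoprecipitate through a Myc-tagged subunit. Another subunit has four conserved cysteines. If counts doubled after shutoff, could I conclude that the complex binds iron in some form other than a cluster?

You're disabling a central pathway while relying on the same cells to take up your tracer normally. When a treatment changes a step that produces the signal, that change gets credited to the thing being measured. Anti-androgens, for instance, can make prostate cancer cultures look more numerous in a viability assay, apparently because each cell converts more dye.

Your equivalent of dye conversion is iron uptake. Yeast with defective core assembly accumulate mitochondrial iron, as mammalian cells do. In mammalian pull-downs of large complexes, ISCU2 depletion can raise counts even when the cluster is real, probably because iron aggregates accompany the resin. Your doubling could thus lead you to propose a different iron site while overlooking a cluster.

The mammalian findings are mixed, and their extension to your purification is a suspicion. Check it by counting lysates and an unrelated Myc-tagged mitochondrial bait with and without shutoff. Higher counts on that control resin would indicate contamination.

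For specificity, leave Nfs1 on and deplete the candidate ligating subunit, along with those for any other clusters in the particle. Trust the comparison only if lysate ⁵⁵Fe per milligram stays similar, and blot for bait and partners to detect disrupted assembly. Specifically bound iron should then fall toward the control bait's level.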